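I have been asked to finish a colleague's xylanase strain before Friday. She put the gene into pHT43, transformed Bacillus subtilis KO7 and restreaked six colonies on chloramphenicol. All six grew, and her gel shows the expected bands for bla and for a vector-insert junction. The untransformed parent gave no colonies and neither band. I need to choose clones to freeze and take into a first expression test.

Is there any reason to doubt these bands? There would be in WB800 or WB800N, whose chromosomes contain an old pBR322-derived plasmid. In those hosts bla amplifies without transformation, and a shuttle vector can recombine into the shared sequence to give resistance without free plasmid. Her host, though, is KO7, which was made without markers and lacks that remnant. The blank parental lanes agree. Resistance and the correct PCR products are therefore adequate routine confirmation. I will freeze two of the six clones and start their overnight cultures today.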